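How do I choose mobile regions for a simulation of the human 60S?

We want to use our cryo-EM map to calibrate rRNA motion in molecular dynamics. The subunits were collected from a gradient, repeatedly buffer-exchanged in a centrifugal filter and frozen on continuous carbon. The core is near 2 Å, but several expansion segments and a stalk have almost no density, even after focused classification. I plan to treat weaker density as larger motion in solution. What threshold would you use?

No threshold is safe until you know whether those regions were damaged during preparation. Your exchanges removed the gradient sucrose, and without it isolated subunits can aggregate and lose peripheral order. Carbon support and a superb core do not exclude this, so you could be tuning the simulation to an artefact.

First see whether the weak regions share a face that might touch an interface. Then make a fresh sample, retaining sucrose both in the concentrator and on the grid.

1. Dilute the gradient pool sixfold, once, to 12% sucrose and 90–100 mM KCl. Each diluent concentration equals (6 × target − pool)/5, so a 24% pool needs 9.6% sucrose. Include 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT.
2. Ultrafilter to about 2 µM, with no sucrose-free washes or gel filtration. You can snap-freeze this stock.
3. Immediately before use, dilute tenfold into 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT. You now have 200 nM subunits and 1.2% sucrose. For any other dilution, adjust the sucrose separately.
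4. Leave 4 µL on glow-discharged thin carbon for 40 seconds at 4 °C, then blot and plunge.
5. Screen sucrose levels around 1.2% for aggregation and contrast. If you can, use tomograms to check ice thickness, particle depth and crowding at hole edges.
6. Reconstruct both preparations from the same number of particles, filter both to around 6 Å, and compare their peripheries.

Density that comes back was probably lost through handling and should not be scored as solution motion. Expect the L1 stalk and expansion segments to remain somewhat blurred, because they really do move.

Support for this recipe is limited, and neither the mechanism nor the ideal concentration is established. Let your own comparison decide which regions remain candidates for mobility.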